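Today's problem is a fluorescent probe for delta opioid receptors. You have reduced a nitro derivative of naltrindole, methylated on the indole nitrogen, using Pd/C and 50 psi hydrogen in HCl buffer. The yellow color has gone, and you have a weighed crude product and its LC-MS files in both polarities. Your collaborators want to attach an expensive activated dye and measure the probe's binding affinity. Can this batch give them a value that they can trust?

An affinity describes your probe only if the probe is one compound, so we must first ask which amines are in the flask. Most of you would look for over-reduction, such as ether bridge opening at +2 Da, and stop there. But hydrogenation in HCl can also replace a hydrogen with chlorine. That is surprising, since Pd/C often removes aryl chlorine. The chlorinated amine can take up dye too, leaving your collaborators measuring a mixture.

First, calculate the masses. Your amine has an [M+H]⁺ of 444.23, and adding 33.96 gives 478.19.

Second, open the positive-ion file and extract 478.19 and 480.19. One chlorine gives two coeluting signals in a ratio of about three to one, normally at a different retention time from the target. Do not rely on the negative-ion file, where a simple chloride adduct of the target also gives 478 and 480.

Third, check for nitro precursor at 474.20, hydroxylamine at +16 from the amine, and over-reduced material at +2.

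Fourth, if you find the chlorinated compound, separate it before adding any dye. To locate the chlorine, record its proton NMR spectrum. Substitution at C-1 or C-2 should leave a one-proton singlet in place of the two phenol-ring protons near 6.6–6.7 ppm. Integrate it, because the parent's two protons can already overlap as a singlet.

Finally, change the next reduction. Use acetic acid with Pd/C, and start from the free base, since a hydrochloride brings chloride back. Raney nickel with hydrazine in ethanol also works well.

The evidence for this side reaction is qualitative and confined to one substrate, and the phenol ring is only the probable site. You must therefore measure the level in your own crude. When the amine is shown to be clean, make the probe and measure its affinity.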